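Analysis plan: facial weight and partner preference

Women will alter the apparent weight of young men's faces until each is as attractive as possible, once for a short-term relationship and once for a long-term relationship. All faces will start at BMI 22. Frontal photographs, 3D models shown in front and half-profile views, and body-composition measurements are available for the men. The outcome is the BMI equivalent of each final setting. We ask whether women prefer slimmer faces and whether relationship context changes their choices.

Predictions. We will estimate a separate optimum for each format, because presentation can determine whether slimming appears at all. Forecasts will use earlier data from the matching format, even from other raters, since changing raters or prototype faces has comparatively little effect. If only photographic data exist, we will add 1.4 BMI units for two-view 3D. This allowance is tentative, as its support is limited to a few young white male faces.

Stimuli. Fat and muscle will be manipulated separately because BMI conflates them. Faces will be ranked on each component, controlling for age, height and the other component, and the ten at each extreme will be averaged. Fifteen levels spanning ±4 units will follow new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype).

Primary analysis. Every rater will complete both formats in randomized blocks. For each component, we will compute her 3D mean minus her photograph mean and report the average difference with a 95% confidence interval. Each format will then be tested against 22 before any pooling. We will claim a general preference for slimming only if both fall reliably below 22, because photographs alone can produce a low pooled mean.

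Relationship context. Short-term minus long-term settings will be tested within each format, followed by the context-by-format interaction. We expect around half a unit more muscle for short-term partners and little change in fat.

Response checks. Indifference and a real preference for 22 yield the same mean. We will therefore plot trial-level distributions and verify that raters can distinguish the transformed faces.

Interpretation. The formats differ in viewpoint, rendering and landmarking, so their difference will not identify a cause. A front-only 3D block will be added if viewpoint must be separated from rendering. Neither format will be treated as the truer measure of real-life preference.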